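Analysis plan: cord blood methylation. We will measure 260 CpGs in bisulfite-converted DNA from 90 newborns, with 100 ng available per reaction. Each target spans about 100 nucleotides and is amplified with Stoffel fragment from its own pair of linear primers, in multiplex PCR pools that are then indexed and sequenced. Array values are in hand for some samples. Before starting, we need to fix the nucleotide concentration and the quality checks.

We will use the usual 200 µM of each dNTP. Lowering dNTPs to 5–50 nM matters when Stoffel fragment and Ampligase fill and close inversion probes on converted DNA, where correct circles compete with empty and chimeric products. Even there, results differ between labs and need checking by titration. Our targets are amplified from linear primer pairs, so no circles form, and exponential amplification would exhaust a nanomolar supply. We will therefore run standard PCR, check primer dimers and depth per amplicon, and compare methylation with the array.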